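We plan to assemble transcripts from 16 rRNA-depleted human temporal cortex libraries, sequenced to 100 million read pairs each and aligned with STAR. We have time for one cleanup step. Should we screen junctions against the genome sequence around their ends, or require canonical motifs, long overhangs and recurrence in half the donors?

Most people would fear that filtering leaves too few reads to assemble, but your depth gives you ample room.

The choice turns on the fact that your reference contains lookalike regions side by side. A score-driven search can absorb a small difference by starting in one and ending in the other. The fit is excellent and repeatable, so tests of strength and agreement endorse it.

STAR produces false introns like this from unspliced repeat reads, which your preparation retains. Expect some 6–8% of spliced alignments to be suspect, compared with about 1% for poly(A) libraries. Your second option would let many become isoforms while discarding real, uncommon ones.

Take the sequence screen. Run EASTR on each library before assembly, so that every junction is judged by the similarity of the 100-base windows at its ends and by their matching segments' copy number in the genome. Remove alignments supporting flagged junctions, give the guide annotation the same treatment, and check that nearly all the removed alignments are unannotated.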